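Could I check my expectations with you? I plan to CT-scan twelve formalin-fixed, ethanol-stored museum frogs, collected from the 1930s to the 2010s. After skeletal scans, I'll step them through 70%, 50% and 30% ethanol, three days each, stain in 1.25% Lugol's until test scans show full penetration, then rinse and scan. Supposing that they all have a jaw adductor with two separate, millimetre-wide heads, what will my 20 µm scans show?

You should see two distinct heads in all twelve frogs, as bright muscle bellies with a darker line of connective tissue between them, traceable towards their attachments.

A millimetre-wide head spans about 50 voxels at 20 µm, so resolution is ample, and you'll probably see fibre bundle direction too. Iodine stains muscle more strongly than the surrounding connective tissue, which gives you the boundary. Your test scans take care of incomplete penetration.

I do wonder about the 1930s specimens, after some ninety years in ethanol. But what would storage have to do? It would need to destroy or merge whole muscle heads. Formalin has cross-linked the proteins, and ethanol mainly removes water and lipid, leaving that architecture in place. Short of a specimen having dried out or rotted, which you'd see on handling it, I'd expect only some variation in contrast and shrinkage. If anything, a little shrinkage widens the gap between heads.

So I'd keep the old frogs in, and use your skeletal scans to map where each head attaches.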